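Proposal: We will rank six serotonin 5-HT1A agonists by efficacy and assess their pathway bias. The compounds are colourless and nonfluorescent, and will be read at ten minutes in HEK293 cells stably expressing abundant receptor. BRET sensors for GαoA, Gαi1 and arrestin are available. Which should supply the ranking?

Review: Optical interference is the usual worry with BRET, but colourless, nonfluorescent compounds make it unlikely. My concern is that a plentiful activator feeds a limited pool of responder. Once a little activity uses up that pool, more cannot register. Variants of the protein APC look alike for this reason when the reaction they stimulate already tags much of its substrate without them.

Here, abundant receptors could exhaust the G protein sensor, promoting weak compounds to full agonists. At dopamine D2 receptors, GαoA BRET can give dopamine's maximum even for an agonist that looks inactive in cAMP assays. Laboratories differ on this, and for 5-HT1A it is only a suspicion.

Plan for full-height GαoA curves, and check by running a known weak partial agonist beside serotonin, up to about 10 µM, on all three sensors. Rank efficacy where that control stays clearly lower, probably with Gαi1 or arrestin. For bias, fit the operational model, subtract serotonin's transduction coefficient, log(τ/KA), from each compound's, and test whether the differences vary between pathways.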